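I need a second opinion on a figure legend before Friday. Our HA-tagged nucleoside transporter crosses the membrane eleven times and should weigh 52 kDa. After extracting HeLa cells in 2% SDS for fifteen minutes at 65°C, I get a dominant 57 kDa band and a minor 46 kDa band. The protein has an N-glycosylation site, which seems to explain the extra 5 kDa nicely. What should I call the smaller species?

It may be your glycosylated monomer, since helical membrane proteins often run below their calculated mass. Your extraction, even at 65°C, can leave most of the protein in one aggregate band only about a quarter higher, just where you expect a glycoform.

Prepare membranes today and solubilize them overnight in 1% dodecyl maltoside at 4°C. Tomorrow, clear the extract, add reducing SDS buffer and leave it on the bench overnight. Then run it alongside heated SDS lysate from matching cells. If 57 dominates only after harsh preparation, at the expense of 46, call it a probable aggregate. Until then, mark both assignments putative.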